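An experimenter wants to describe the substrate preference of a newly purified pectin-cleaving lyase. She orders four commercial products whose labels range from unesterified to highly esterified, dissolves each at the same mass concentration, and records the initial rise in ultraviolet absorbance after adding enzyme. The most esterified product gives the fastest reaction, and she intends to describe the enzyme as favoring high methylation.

Question 1. What else could make that product the fastest?

Its chains could be shorter. Commercial pectins vary widely in length, and size can predict activity more strongly than methylation does. The evidence is correlational and does not hold for every lyase, so she must test her own.

Question 2. How can she tell the two explanations apart?

She should obtain number-average molecular weight (Mn) by size-exclusion chromatography, and degree of methylation (DM) as moles of methanol released by saponification per hundred moles of galacturonic acid. With four products, she can compare only those of similar size. With about fifteen, she can regress rate on standardized DM, its square and standardized Mn, provided DM and Mn are not strongly correlated. Omitting each pectin in turn reveals whether one drives the answer.

Question 3. Would the preference then hold at any concentration?

It might vanish or reverse. Dilute rates follow Vmax/Km, saturated rates follow Vmax, and methylation often changes Km far more. She should fit v = Vmax·S/(Km + S) over 0.01–2 mg/mL for similarly long pectins near 0, 55 and 80% DM, then compare Km and Vmax/Km.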